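In Kras-driven mouse lung tumor lines, restoring p53 slows proliferation both on plastic and in Matrigel, but apoptosis is detected at 72 hours only in Matrigel. The corresponding tumors in mice show both responses. Using monolayers alone could therefore lead you to conclude that p53 only arrests cells that it can also kill.

The cause is unknown. The gel may permit death that does not occur on plastic, or it may simply trap dying cells that would be washed off a monolayer. Either way, measure death in Matrigel alongside your monolayers.

First, embed cells in a 3:2 mixture of Matrigel and DMEM/F12, and plate the same lines on plastic.

Next, for switchable p53-ER, add 100 nM 4-hydroxytamoxifen or vehicle. Treat cells lacking p53-ER in both formats too, and if they die, resolve drug toxicity first.

At 72 hours, stain both cultures with calcein AM and ethidium homodimer. Compare the dead fraction with vehicle within each format.

Finally, confirm that the death is apoptosis. One workable method is to fix parallel gels in 2% paraformaldehyde and then 1% glutaraldehyde, for an hour each, and stain overnight for cleaved caspase-3 at 1:200.

The pattern holds in p53-null, R172H and R270H lines from this model, but it is not established for human cells, other tumor types or other matrices. In mice, six days of restored p53 reduces only high-grade lesions and leaves overall tumor burden unchanged. Matrigel does not always predict tumor behavior, either. Simvastatin slows all three genotypes in the gel, but only R270H tumors clearly respond.

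Results differ between labs, so check your own cells before relying on one format. At 24, 48 and 72 hours, score caspase-positive cells against vehicle in gels, washed monolayers, and monolayers plus all floating cells, including those from medium changes. This tests whether lost cells explain any gap. If washed monolayers match the gels' rise, keep monolayers. If matching requires floating cells, always count them. If a gap remains, keep both formats. If nothing rises, verify p21 induction and test the stain on known apoptotic cells.

Monolayers are enough if you only need to detect slowed proliferation in these lines, or if they already show p53-dependent apoptosis and you only need to show that p53 can kill those cells. Otherwise, measure death in both formats before concluding that p53 only arrests. If your claim concerns tumors, confirm it with TUNEL staining 24 hours after restoring p53, scoring high-grade lesions separately.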